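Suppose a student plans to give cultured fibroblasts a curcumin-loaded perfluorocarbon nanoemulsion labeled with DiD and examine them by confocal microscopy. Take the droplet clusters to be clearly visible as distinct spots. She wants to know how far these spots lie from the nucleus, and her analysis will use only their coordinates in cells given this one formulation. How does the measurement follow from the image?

A spot's intensity above background is its droplet quantity multiplied by the brightness per droplet. That second factor matters when intensities are compared between formulations, since limited evidence shows that DiD emulsions can be dimmer with curcumin.

Position, however, is the intensity-weighted mean of the pixel coordinates, Σ(xI)/ΣI, where x is a coordinate and I is background-subtracted intensity. Multiplying every I by a dimming factor changes numerator and denominator equally, leaving the position unchanged. Her spots are clearly visible and she needs only coordinates, so she should keep DiD and measure each center's distance to the nuclear edge.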